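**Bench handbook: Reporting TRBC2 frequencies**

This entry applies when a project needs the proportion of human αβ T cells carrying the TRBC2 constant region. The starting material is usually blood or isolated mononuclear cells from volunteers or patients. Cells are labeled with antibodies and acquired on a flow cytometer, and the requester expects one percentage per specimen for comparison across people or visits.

The usual approach is to count everything above a fluorescence-minus-one threshold. Some stains, including SAM.2, can leave many TRBC2+ cells below that line, and dividing by total single positives does not cancel the loss.

1. **Combine anti-TRBC2 with conjugated JOVI.1.** Staining TRBC1 exposes missed cells as double negatives. Rule out secondary cross-reactivity and weakened JOVI.1 signal, which would confuse the plot.
2. **Select viable CD3+TCRγδ− singlet lymphocytes.** This removes γδ cells, which lack both chains.
3. **Qualify the reagent on several healthy donors.** Results elsewhere are mixed, so we need our own evidence. Look for two clear clusters, with TRBC2+ and TRBC1-negative frequencies only a few points apart.
4. **Divide TRBC2+ counts by all αβ T cells and multiply by 100.** Unstained cells still belong in the total.
5. **Always use both stains for patients.** Tumors may express neither chain, and TRBC1 alone can create misleading dim subsets even without cancer.
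6. **Reserve inference for healthy, resting cells.** Without a qualified TRBC2 reagent, report the TRBC1-negative percentage as inferred, and only with two clean peaks, since missed TRBC1+ cells raise it.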